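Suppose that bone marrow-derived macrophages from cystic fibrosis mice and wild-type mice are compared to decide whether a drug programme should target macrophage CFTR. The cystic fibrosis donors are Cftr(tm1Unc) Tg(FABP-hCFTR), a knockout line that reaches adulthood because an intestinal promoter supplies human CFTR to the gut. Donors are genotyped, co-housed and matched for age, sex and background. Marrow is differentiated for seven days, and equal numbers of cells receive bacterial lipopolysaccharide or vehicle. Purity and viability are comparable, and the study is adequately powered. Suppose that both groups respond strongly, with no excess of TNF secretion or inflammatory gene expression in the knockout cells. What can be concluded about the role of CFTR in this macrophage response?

A null result here speaks to CFTR only if the two sets of macrophages really differ in CFTR and the assay could reveal a consequence. Could the assay have failed? Both groups respond strongly, purity and viability match, and power is adequate, so dead cells, inactive stimulus and noise are poor explanations. A saturating dose might conceal a shift in sensitivity, but that would limit the conclusion to the tested conditions without invalidating it.

Could the donors' histories hide a difference? Co-housing and matching reduce microbial and genetic variation. Seven days in culture may erase conditioning acquired in a diseased animal, but an intrinsic requirement for CFTR should survive, because the genotype persists as the cells divide.

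So do these cells actually lack CFTR? The mouse gene is disrupted everywhere, but the human transgene is also present in every cell, including marrow. Only its promoter confines it to the gut. A promoter fragment inserted away from its native site can lack silencing elements or respond to neighbouring enhancers, so intestinal activity does not guarantee silence in macrophages. Would leakage matter? Human CFTR evidently works in mice, since it rescues the intestine. Macrophages normally express very little CFTR, so even slight expression could replace a substantial share of what was lost. Both groups would then respond alike, whether or not CFTR restrains inflammation. Genotyping cannot exclude this, and an assay specific for the mouse transcript would miss it.

I would conclude only that macrophages from this line show no excess response under these conditions. Unintended rescue is a credible risk, although I cannot tell from these data that it occurred. Before dropping the target, I would measure human CFTR transcripts in the differentiated cells, with transgenic intestine, wild-type macrophages and reactions lacking reverse transcriptase as controls. I would also repeat the comparison using marrow from a knockout without the transgene. Until then, I am confident that the result cannot establish that macrophage CFTR is dispensable.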